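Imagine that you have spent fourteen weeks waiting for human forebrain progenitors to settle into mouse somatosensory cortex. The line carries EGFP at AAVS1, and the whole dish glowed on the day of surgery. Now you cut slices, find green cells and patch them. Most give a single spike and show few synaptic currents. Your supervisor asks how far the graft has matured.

So far, you can answer only for the green cells. Even a safe harbor transgene can fall silent as neurons differentiate, so your pipette may have passed over the best-connected ones. We have little evidence on how often this happens, which is why you must measure it. Find neurons by STEM121 and MAP2 staining, and only then ask what fraction have enough native EGFP to target. Next, patch dark cells, fill them, and confirm afterward that they are human. If they fire more and receive more input, choosing green cells understated the graft's maturity.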